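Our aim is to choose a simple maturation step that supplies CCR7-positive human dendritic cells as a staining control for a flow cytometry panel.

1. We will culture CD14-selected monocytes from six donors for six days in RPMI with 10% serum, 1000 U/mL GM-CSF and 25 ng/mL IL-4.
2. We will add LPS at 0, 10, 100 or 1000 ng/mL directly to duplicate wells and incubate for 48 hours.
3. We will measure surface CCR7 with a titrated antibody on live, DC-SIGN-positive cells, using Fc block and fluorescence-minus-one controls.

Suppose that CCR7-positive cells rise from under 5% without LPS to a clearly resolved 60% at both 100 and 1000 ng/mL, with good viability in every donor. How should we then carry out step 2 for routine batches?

The same clearly resolved 60% at 100 and 1000 ng/mL suggests that the response has levelled off, so ten times more LPS buys nothing for this purpose. A staining control needs a dependable positive population, and the remaining negative cells are useful for judging separation.

I do wonder about the gate, because LPS maturation tends to lower DC-SIGN while raising CCR7. Some of the most mature cells could fall outside it, making 60% an underestimate. That would matter for measuring maturation efficiency, but the supposed result already shows plenty of positive cells within the gate. LPS can also induce CCL19, which can pull CCR7 off the surface, and adding LPS directly leaves secreted factors in the well. Again, clear staining at 48 hours tells me that any such loss is tolerable.

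The IL-4 left in the culture lowers CD14 and could blunt LPS sensing, while also restraining the production of prostaglandin E2, which favours CCR7 expression. That might tempt me to change the medium or add a maturation cocktail. However, serum supplies soluble CD14 and LPS-binding protein, and all six donors respond well under the existing conditions. Stray endotoxin in the serum or cytokines could mature the cells early, but fewer than 5% positive without added LPS argues against any important effect.

Could the signal merely reflect stickier or more autofluorescent activated cells? Fluorescence-minus-one controls account for autofluorescence and spillover, although they cannot test antibody binding. Fc block, titration and live-cell gating address the main sources of nonspecific binding, and a distinct population appearing after a stimulus expected to induce CCR7 is convincing. Whether these cells migrate or still secrete cytokines well has no bearing on their use here.

I am confident that the simple version is adequate. For routine batches, add LPS directly to the day-six cultures at a final concentration of 100 ng/mL and incubate for 48 hours, just as tested.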